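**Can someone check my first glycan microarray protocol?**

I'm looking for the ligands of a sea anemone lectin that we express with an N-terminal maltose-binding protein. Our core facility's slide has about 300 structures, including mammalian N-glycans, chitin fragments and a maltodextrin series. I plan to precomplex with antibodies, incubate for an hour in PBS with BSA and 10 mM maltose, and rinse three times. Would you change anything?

Blocking with maltose is customary, but even at 10,000 times its Kd it can leave your tag on the longer maltodextrins, which bind it more strongly. You could end up reporting them as ligands.

Substitute 10 mM maltotriose, an approximately six times stronger competitor, starting 15 minutes before loading. Add 1 mM to all three rinses.

The evidence is modest, so run the tag alone at matching molarity, with and without maltotriose, to see those spots clear. Any α-glucan binding by your lectin may also be hidden, so assess that without MBP.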